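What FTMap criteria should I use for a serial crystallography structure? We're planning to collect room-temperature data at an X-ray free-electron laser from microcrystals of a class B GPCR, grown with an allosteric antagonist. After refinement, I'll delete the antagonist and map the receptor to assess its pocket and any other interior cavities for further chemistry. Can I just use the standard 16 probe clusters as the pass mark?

No. However you collect the diffraction data, you are still mapping a GPCR with a pass mark devised for soluble proteins. A sizeable minority of real allosteric pockets come in under it, the class B receptor CRF1's among them.

Use each pocket's standing in your own structure. Give the seven-helix domain to FTMap and FTSite, and shortlist anything in either top three, meaning hot spots 0 to 2 for FTMap. In all pockets, add together hot spots with centers within less than 5 Å, then include new top-three entries. That has helped for certain known sites, with no proof yet for unknown ones. Keep pockets that make 16, and discard natural-ligand and lipid sites.

If your antagonist is potent, it provides a check. Map a druggable soluble protein too, and revisit your settings if that misses 16. If only the antagonist pocket misses, the cutoff is unsafe. Use rank even if both pass, and bring in another method if neither program ranks that pocket in its top three. Then test the shortlisted cavities with compounds.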